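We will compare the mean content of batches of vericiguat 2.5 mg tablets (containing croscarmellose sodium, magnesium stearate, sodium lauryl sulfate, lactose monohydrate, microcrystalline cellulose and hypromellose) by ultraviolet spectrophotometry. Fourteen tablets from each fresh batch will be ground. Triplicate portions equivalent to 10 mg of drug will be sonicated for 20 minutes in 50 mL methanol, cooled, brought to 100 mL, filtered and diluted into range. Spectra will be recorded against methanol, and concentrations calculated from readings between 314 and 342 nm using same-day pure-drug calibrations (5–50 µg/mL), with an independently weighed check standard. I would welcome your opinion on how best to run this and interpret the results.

Fourteen tablets contain about 35 mg of vericiguat, and three portions consume 30 mg, so there is enough powder, although none for a fourth full portion. Each portion gives 0.2 mg/mL during sonication and 100 µg/mL at final volume. This is a modest load for 20 minutes of extraction from fine powder.

The excipients outweigh the drug considerably, at roughly 0.4–1 g per portion, so their contribution deserves an estimate. At a working absorbance near 0.7, a 2% bias requires about 0.014 absorbance units. None of those listed has an appreciable chromophore at 314–342 nm. Cellulose, croscarmellose and much of the lactose stay on the filter, while dissolved lauryl sulfate, at roughly tens of µg/mL or less after dilution, is too dilute to shift the spectrum in methanol. Undissolved solids displace only around 0.3–0.6 mL per 100 mL, and do so almost equally in every batch. Meaningful excipient bias is therefore unlikely.

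The top standard, 50 µg/mL, is about 0.12 mM. Assuming a rough molar absorptivity of 10,000–20,000, it would read about 1.2–2.4 in a 1 cm cell, where some instruments begin to lose linearity. The calibration will reveal any curvature, and samples diluted to mid-range avoid it.

The method should work as planned. Weigh the fourteen tablets before grinding, make up to volume at room temperature, discard the first few millilitres of filtrate, and dilute 5 mL to 25 mL for a nominal 20 µg/mL, keeping vessels capped. Treat the spectra of standards and samples identically, and require the check standard to agree within about 2%. Milligrams per tablet then equal the measured µg/mL multiplied by 0.5 and by the ratio of mean tablet mass to portion mass. Batch differences clearly exceeding preparation scatter, probably around 1–2%, can be read as differences in mean content.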